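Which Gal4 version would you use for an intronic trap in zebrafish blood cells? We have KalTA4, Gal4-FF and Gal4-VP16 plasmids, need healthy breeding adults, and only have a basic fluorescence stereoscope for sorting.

I'd use Gal4-VP16, assuming a trap where Gal4 has no ATG and is fused to the trapped protein. Blood cells are small and many trapped genes are modestly expressed, so you need good amplification to sort on a basic stereoscope. Gal4-VP16 is toxic when overexpressed, but as a fusion made at endogenous levels, even bright lines are generally healthy.

- KalTA4 is my second choice. It's usually strong with less toxicity, so try it if Gal4-VP16 carriers prove unhealthy.
- Gal4-FF is well tolerated and works well with its own ATG, but as a fusion it can be so faint that a small screen yields nothing.

The gap may vary with backbone, so before raising a weaker version, inject it alongside Gal4-VP16 into reporter embryos and compare brightness at three days.

Build the cassette with a splice acceptor, Gal4-VP16 without its own ATG, a stop and a strong polyA signal. Match the intron's phase for a targeted insertion, or make all three frames for a random screen. Adding P2A frees Gal4 from the upstream protein fragment, but recheck brightness and toxicity, and traps downstream of a signal peptide can still fail. Add a lens marker in a different color so you can identify carriers independently of the blood signal. A heart marker can obscure nearby circulating cells.

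Your reporter matters about as much as the driver. Choose a bright cytoplasmic GFP line with four or five UAS repeats, since long arrays tend to silence over generations, and test it with a known driver first. Screen anesthetized embryos at about 24 to 30 hours for primitive blood, at two to three days in the caudal hematopoietic tissue, and at four to five days in the thymus. Stationary clusters are much easier to spot than circulating cells, and nontransgenic siblings will show you what is just yolk or pigment autofluorescence.

Keep the driver heterozygous, because the trap may disrupt an essential gene, and compare survival and fertility with siblings. If only fish carrying both driver and reporter do poorly, maintain the two separately and cross them for experiments.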